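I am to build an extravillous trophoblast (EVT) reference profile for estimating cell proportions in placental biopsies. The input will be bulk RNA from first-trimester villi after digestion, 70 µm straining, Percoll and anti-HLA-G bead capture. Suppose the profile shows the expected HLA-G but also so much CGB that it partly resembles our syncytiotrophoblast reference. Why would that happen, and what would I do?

A reference built straight from that profile could credit EVTs with syncytial RNA and skew my estimated proportions. These preparations can retain multinucleated, CGB-rich syncytiotrophoblast fragments. Why is unsettled: weak antibody binding might capture them, or they might simply stick to the beads or column.

I'll inspect about 600 Hoechst-stained objects from fresh eluate. If fragments appear, I'll pipette out the smaller mononucleated cells under a microscope, confirm HLA-G and MMP2, and compare their CGB with whole eluate by qPCR. If it drops substantially, I'll build a low-input reference from picked cells.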